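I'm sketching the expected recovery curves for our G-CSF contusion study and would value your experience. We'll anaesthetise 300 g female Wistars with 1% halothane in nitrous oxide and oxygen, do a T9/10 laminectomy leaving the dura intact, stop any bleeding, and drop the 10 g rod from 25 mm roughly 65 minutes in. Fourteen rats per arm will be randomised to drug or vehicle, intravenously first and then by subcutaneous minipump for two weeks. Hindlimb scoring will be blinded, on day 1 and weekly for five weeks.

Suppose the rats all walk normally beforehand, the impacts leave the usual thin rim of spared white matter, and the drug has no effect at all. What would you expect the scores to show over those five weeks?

I'm picturing what the rat goes through before the rod falls. It spends about an hour under halothane and nitrous oxide with its back open, so it may cool and its blood pressure may drift. Cooling can protect the cord, while hypotension can worsen the injury. Could either move the curves far from the usual course? They would have to change how much tissue survives, and you've specified the usual thin rim. I'd maintain body temperature, but I see no reason to shift the prediction.

Next I think about the animal at scoring. On day 1 it is sore, perhaps carrying a new pump, and its cord is in spinal shock. The anaesthetic has largely cleared, and any discomfort adds little to near-complete paralysis. Over the following weeks, oedema subsides, surviving axons resume conduction, and the lumbar stepping circuits, which lie below a T9/10 lesion, adapt to their reduced input. Even a thin rim supports considerable recovery without treatment. The pump is a small burden shared by both arms, so it shouldn't separate them.

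Assuming the 21-point BBB scale, I'd sketch two overlapping curves falling from 21 to about 0 or 1 on day 1. As rough estimates, I'd put them at 3 to 6 after one week, with joint movements but no weight support, 7 to 9 at two weeks, and 9 to 10 at three. They should level off around 9 to 11 by weeks four and five. That means weight support and some plantar stepping in many rats, with little consistent forelimb and hindlimb coordination. With fourteen per arm, the means may differ by a point or so by chance, but I'd expect substantial, incomplete spontaneous recovery in both groups and no systematic separation.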